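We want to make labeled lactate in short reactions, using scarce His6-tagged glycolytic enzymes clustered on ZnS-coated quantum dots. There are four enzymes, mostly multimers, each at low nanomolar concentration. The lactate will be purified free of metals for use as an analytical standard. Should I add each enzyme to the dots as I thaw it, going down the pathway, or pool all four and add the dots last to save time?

Metal carryover is the objection you'll hear most, but your purification deals with it. The real difference is whether your building blocks attach in turn or all together. Fast, tenacious attachment leaves little opportunity for sorting afterward, so the two routes needn't produce the same material.

Your enzymes cross-link the dots as they arrive, which probably determines whether an intermediate is released beside the enzyme that needs it. Pooling could save half an hour yet leave you with less lactate when you stop the reaction.

I'd go down the pathway. That order can deliver greater flux than pooling, and reversing it can deliver the least. Put the dots in buffer, mix each enzyme in gently, and let 10 minutes pass before the next. You may do better still by dividing the dots into quarters and adding one 10 minutes before each enzyme.

Other labs have had mixed success, so rehearse with unlabeled substrate. Test both sequential versions against pooled and dot-free preparations, three of each, unshaken, with the same enzyme concentrations and final incubation. Commit your label to whichever makes lactate fastest.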